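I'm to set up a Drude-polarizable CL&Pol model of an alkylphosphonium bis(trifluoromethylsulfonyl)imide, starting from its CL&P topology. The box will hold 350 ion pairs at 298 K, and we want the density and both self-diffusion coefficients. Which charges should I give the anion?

This means adding polarization to an ion with enclosed atoms, which makes me pause. A fit to the exterior potential can leave such charges poorly determined, and induced dipoles probably enlarge the errors. In phosphonium tetracyanoborates, CHELPG charges give clustered anions and diffusion four to seven times too slow, so that dipole-corrected Hirshfeld (ADCH) charges are needed.

But that takes a charge set that actually misbehaves once polarized, and enclosed atoms don't guarantee one. My anion is bis(trifluoromethylsulfonyl)imide, whose ordinary model works acceptably in polarizable phosphonium liquids at this temperature. I have no reason to derive new charges.

I'll keep the existing ones, add the Drude particles, finish the usual CL&Pol conversion, and equilibrate at constant pressure before collecting density and diffusion.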